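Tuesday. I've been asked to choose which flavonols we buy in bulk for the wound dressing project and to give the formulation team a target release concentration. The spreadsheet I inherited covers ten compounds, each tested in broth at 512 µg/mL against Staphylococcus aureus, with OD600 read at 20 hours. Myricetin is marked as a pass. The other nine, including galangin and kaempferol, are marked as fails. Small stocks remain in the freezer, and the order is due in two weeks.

Both decisions depend on which concentrations inhibit, and this sheet tells me about only one. Some flavonols work in a narrow interval, with S. aureus growing again at twice or four times the MIC. I could be rejecting something that works at a tenth of the screening dose. For such a compound, adding extra to the dressing as a margin could also remove the effect.

I'll relabel the nine as "no inhibition at 512 µg/mL after 20 hours; MIC not determined."

The main job is to put all ten through twofold series from 8 to 512 µg/mL and look at every well. Solvent stays constant. I need the high end too, since myricetin can kill there without regrowth, and galangin's range won't tell me anyone else's.

These compounds are colored and may precipitate, so each dose gets a blank without bacteria. My percent inhibition at each dose will be 100 × [1 − (test − compound blank)/(solvent control − medium blank)]. About 50% at any one dose earns a place on the shortlist. I won't average doses or impose a sigmoid, as either could bury a lone effective concentration.

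Next I'll run the shortlist across 2–512 µg/mL, continuing downward if the last well is inhibited. I'll record the lowest concentration that repeatedly prevents growth and every higher one that fails. Any reversal gets a fresh series with hourly OD600 for 24 hours. That should expose pipetting slips and show whether suppression wears off overnight.

I shouldn't assume I'll find windows. The evidence is thin, the cause is unsettled, and different labs get different answers, so I'll check our wound isolates as well.

Then I can place the order. The formulators will get each candidate's confirmed inhibitory range, including any upper limit, and a note that broth values need checking in the dressing itself.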